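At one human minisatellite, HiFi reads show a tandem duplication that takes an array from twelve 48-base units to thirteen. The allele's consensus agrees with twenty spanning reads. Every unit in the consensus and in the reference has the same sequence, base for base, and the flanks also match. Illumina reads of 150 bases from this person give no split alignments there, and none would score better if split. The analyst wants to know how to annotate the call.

A read favors a variant only if it fits the variant allele better than it fits the reference. Support can therefore vanish because no such read is possible, or because the possible ones were not sequenced correctly. The latter is common when a duplication creates new sequence at its junction, as it can among imperfect repeats. In those cases, one must measure both distinctiveness and error-free crossings before naming a cause.

Here the known sequence settles the matter. The reference array spans 12 × 48 = 576 bases and repeats exactly every 48. A 150-base read from inside the longer array begins at one of 48 offsets within a unit, so it needs at most 47 + 150 = 197 bases of perfect array to match. The reference provides that. A read overlapping either flank also matches, and no read can reach both flanks.

Every possible correct read thus aligns perfectly to the reference without splitting, and cleaner or deeper sequencing would change nothing. The usual reading is right. Keep the long-read call, and annotate it as a one-unit gain in a perfect repeat that leaves no novel junction at this read length.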